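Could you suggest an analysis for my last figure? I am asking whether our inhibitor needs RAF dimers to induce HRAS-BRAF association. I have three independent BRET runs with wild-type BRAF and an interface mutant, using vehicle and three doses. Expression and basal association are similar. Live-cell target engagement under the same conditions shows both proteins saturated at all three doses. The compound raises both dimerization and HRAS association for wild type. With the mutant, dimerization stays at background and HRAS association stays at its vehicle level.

Compare the drug-induced rise in HRAS association directly between wild type and mutant, and read its loss as support for dimer dependence. That contrast is your figure.

Such a reading goes wrong when an interface mutation also weakens inhibitor binding, leaving the mutant less occupied at the doses tested. Your engagement data show both proteins saturated in the relevant cells at every dose, so that explanation is excluded. You do not need purified-protein affinities or a longer titration. Here is how I would proceed.

1. Calculate the acceptor-to-donor ratio for each well and subtract the donor-only ratio. This removes donor light that spills into the acceptor channel.

2. Average the technical replicates within each run. For each construct and dose, subtract that construct's vehicle value to obtain the induced change. Keep these changes in BRET units, since scaling each construct to its own maximum would inflate noise in the flat mutant data.

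3. Subtract the mutant's induced change from the wild type's within each run. Report the mean difference and its confidence interval at each dose, treating the runs as your replicates. This tests the contrast itself, which separate significance tests on each construct would not do.

4. Process the dimerization data the same way and plot them beside the association data, with the background control visible. Readers should be able to see that the mutant stays unpaired with drug present.

5. Show the individual runs, and put expression and engagement in a supporting panel. Do not fit EC50 values, because three saturating doses describe only the plateau.

Provided the interval supports the difference you describe, you can write: "The interface mutation eliminated detectable dimerization and inhibitor-induced HRAS association at saturating occupancy, supporting a requirement for BRAF dimerization." Keep the statement specific to this compound, and go ahead with the data you have.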